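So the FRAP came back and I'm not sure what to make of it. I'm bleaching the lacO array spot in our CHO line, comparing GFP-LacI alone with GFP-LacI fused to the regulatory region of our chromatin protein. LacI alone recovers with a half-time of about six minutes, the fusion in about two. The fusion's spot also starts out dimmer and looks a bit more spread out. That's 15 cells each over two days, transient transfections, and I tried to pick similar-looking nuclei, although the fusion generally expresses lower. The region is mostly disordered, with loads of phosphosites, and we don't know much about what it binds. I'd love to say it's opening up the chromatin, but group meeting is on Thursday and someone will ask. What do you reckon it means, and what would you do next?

My bet is that the fusion binds the array less tightly, which would explain both the faster recovery and the dimmer spot. A disordered, heavily phosphorylated region could hinder LacI dimerisation or DNA binding. Opening is possible, but FRAP reports protein exchange, and dim spots often look broader because their edges are harder to define. Lower expression could also explain the dimness, though it is less likely to speed recovery.

Before Thursday, plot half-time, spot size and spot-to-nucleoplasm ratio against nucleoplasmic intensity for every cell, and compare the constructs where expression overlaps. Measure size by fitted width, since a fixed threshold depends on brightness. A lower ratio at matched expression supports weaker binding. Check the recovery plateaus too, because a short movie can distort a six-minute half-time.

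Next I'd measure the array independently by lacO DNA FISH, in about 50 cells per construct across three transfections. Include LacI alone, LacI-VP16 as a positive control for opening, and ideally an unrelated disordered fusion of similar size and charge. A larger FISH signal would support decompaction, while an unchanged one would favour altered binding alone. Run a western for clipping, and save phosphosite mutants for later. If the region carries a degron, degradation of bound fusion could also dim the spot and speed recovery by acting as an extra off-rate. That's a long shot, needing a half-life of minutes, but you could check by adding a short cycloheximide chase to the western.

At group meeting, I'd say, "The fusion exchanges about three times faster, and I'm testing whether that reflects weaker binding or a change in the array."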